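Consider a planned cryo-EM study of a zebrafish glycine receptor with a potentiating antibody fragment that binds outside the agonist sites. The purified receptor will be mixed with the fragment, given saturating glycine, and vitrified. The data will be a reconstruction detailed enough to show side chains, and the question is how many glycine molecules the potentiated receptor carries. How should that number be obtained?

For a simple site at equilibrium, occupancy is L/(L + Kd), where L is free agonist concentration and Kd is the dissociation constant. Saturation brings this near one, provided that the site equilibrates before freezing. The map then averages the particles, showing ligand only if it is both common and ordered. Concentration alone guarantees neither access nor order.

Engineered α3β3γ2 GABAA receptors in nanodiscs illustrate the gap. Adding the potentiator α3NB83 before GABA leaves one of two pockets closed without visible agonist, whereas the opposite order gives density in both. Hindered access is likely but unproven. For the glycine receptor, this is something to check for.

Therefore, preincubate with glycine, add the fragment afterward, and compare all sites at one contour.

Because a map confounds absence with disorder, test occupancy separately. Split one batch into replicates of both orders, with silent-binder and nonspecific-binding controls, and measure radiolabeled glycine binding without washing, at grid concentrations and times. Consistently lower fragment-first binding indicates real loss, while equal binding calls for reassessing the map at any blank site.

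Use the glycine-first sample, and count only ligands with supporting density.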